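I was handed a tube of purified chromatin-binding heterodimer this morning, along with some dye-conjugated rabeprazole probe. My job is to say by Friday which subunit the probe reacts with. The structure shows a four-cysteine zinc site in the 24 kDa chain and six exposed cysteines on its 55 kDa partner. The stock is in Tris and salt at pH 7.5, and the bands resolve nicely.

My instinct is to label and then quench, but the adduct is a disulfide. Those six thiols could steal it before I quenched, making the partner look like the target. I need N-ethylmaleimide in first, since zinc-bound cysteines should mostly survive it and still take the probe.

I'll give 10 µL of 0.2 mg/mL protein 10 minutes at room temperature with 10 µL of fresh 40 mM N-ethylmaleimide. Then I'll add 10 µL of 3 µM probe directly, wait 2.5 minutes, and run a non-reducing gel. Protection varies, so I'll also check 0, 1, 10 and 50 mM blocker.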